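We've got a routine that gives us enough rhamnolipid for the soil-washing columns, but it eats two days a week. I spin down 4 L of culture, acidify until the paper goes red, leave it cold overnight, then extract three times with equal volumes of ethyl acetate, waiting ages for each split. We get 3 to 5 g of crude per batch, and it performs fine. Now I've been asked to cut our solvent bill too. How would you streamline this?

I'd spin down the acid precipitate and extract only the pellet. Your overnight step already concentrates the rhamnolipid, so this should cut ethyl acetate from 12 L to about 0.5 L and remove the slow splits.

- Clear the cells as usual, then acidify to pH 2 to 2.5 with a meter, since paper can turn red before precipitation is complete.
- Chill overnight and spin at about 10,000 g for 20 minutes at 4 °C. Decant carefully, as the pellet can be soft or oily.
- Extract the pellet three times with 150 mL of ethyl acetate in a solvent-compatible vessel, including rinses of any sticky residue on the walls.
- Dry over sodium sulfate and evaporate at 40 °C. Reuse the distillate for the next batch.

On the first run, extract 200 mL of the decanted liquid your old way. If that shows a substantial loss, chill longer and spin harder, or extract the liquid once with a third of its volume. Whenever you extract the liquid, aim for about pH 3, since excess acid can build a layer between the phases that blurs the split and traps product. In a peptide-rich medium, that layer may form anyway.

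You may not need solvent at all for soil washing. Try dissolving a pellet in dilute sodium bicarbonate to pH 7, spinning out the solids, and comparing it with your usual crude on one column at the same rhamnolipid dose. It will carry more protein and salt, but if it performs as well, switch to that and freeze it in portions.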